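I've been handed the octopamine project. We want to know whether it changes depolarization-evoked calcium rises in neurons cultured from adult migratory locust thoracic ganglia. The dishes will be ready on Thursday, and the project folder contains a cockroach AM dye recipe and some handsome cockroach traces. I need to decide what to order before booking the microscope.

I can't assume that recipe transfers. Cultured locust neurons quickly compartmentalize and expel several common AM dyes, so vanishing indicator could pass for inhibition by octopamine. I'll order Cal-520 AM and load at 8 µM for 90 minutes at 30 °C. Its record is in larval antennal lobe cultures, so mine need their own check. I'll look for even, lasting fluorescence and give separate dishes 5 µM calcimycin early or late. This ionophore admits calcium without receptors, and I want strong responses at both times before testing octopamine.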